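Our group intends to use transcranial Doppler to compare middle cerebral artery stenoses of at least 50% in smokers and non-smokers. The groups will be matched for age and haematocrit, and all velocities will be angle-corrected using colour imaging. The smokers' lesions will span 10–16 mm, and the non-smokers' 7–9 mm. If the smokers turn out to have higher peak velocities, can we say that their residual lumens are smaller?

Best answer. Most people would ask about beam angle, but you are already correcting for it. I would look at the fact that your groups differ in shape along a dimension that your score isn't meant to measure. If that dimension raises the score too, one group collects points that it hasn't earned. Psychologists run into this when they count choices of a lower-valued option as exploring. Once the rewards swap, strong habit produces those same choices, with no extra curiosity involved.

For you, lesion length could be doing what habit does. The smokers might have faster jets through equally large openings, and you would wrongly report tighter disease.

My reason for suspecting this lies in the neck. Internal carotid stenoses of 50% or more can show higher velocity with greater length at the same area, starting at around 7 mm. The cause is unknown, the literature is divided, and it isn't established inside the skull.

So record each lesion's full length, and get independent lumen areas for a subset, for example by angiographic densitometry. Test whether length divided by area predicts velocity better than area does, without borrowing the carotid coefficients or cutoff. Also recruit some smokers and non-smokers with overlapping lengths. A velocity gap that survives that matching would support smaller lumens, but the raw gap would not be enough.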